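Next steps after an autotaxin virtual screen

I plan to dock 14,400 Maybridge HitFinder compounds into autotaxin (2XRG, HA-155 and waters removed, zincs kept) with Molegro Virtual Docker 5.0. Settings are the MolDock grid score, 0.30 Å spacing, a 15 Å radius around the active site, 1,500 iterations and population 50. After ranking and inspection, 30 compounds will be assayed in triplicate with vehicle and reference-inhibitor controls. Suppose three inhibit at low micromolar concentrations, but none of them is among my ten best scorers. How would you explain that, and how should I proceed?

Docking uses an approximate search and score to enrich for binders, but ranks close candidates poorly. It could misplace ligands in autotaxin's large, zinc-containing pocket, but that would not undo measured inhibition, and you don't need it to explain this result. If all 30 compounds were equally likely to work, three hits would miss the top ten roughly 28% of the time.

Your outcome is therefore ordinary, and a 10% hit rate is useful. Prioritise the three by measured potency, confirm them with fresh material, full dose-response curves and an independent assay, then test analogues. Redocking HA-155 can wait until you want poses to guide design.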